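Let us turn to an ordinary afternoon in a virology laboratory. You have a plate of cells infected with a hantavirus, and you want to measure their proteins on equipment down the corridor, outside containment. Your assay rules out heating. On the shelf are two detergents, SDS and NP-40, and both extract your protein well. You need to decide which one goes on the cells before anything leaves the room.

Most of you would pick SDS, the stronger denaturant, and trying it on free virus would reassure you. Yet infected monolayers can stay infectious after thirty unheated minutes in 1% SDS, while gentle 0.5% NP-40 can leave nothing detectable. So begin with thirty minutes of NP-40. That advice rests on little evidence, so check it on infected cells, using your most cells and least buffer. Filter away the detergent, give survivors at least 7–9 days on fresh cells, and test the supernatant by immunostained plaque assay. Release requires working positive controls, uniformly negative replicates and biosafety approval.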